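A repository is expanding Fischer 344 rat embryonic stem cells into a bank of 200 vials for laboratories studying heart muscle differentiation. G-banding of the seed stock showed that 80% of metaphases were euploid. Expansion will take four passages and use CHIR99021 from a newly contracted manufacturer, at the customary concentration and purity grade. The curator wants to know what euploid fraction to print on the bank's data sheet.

A culture's euploid fraction depends on its starting cells and on every subsequent division. The seed value therefore describes only growth in the former medium. Another manufacturer's CHIR99021 can roughly double the aneuploid share, or worse, within three passages, while purity labels and growth give no warning. How commonly products differ is unknown, so the effect must be measured.

Two cultures from one seed vial share a starting fraction. If they undergo the same four passages, differing only in inhibitor source, they also share the effect of time in culture. Their difference, d = p_old − p_new, thus estimates the effect of source. The remaining seed stays frozen meanwhile.

Each G-banded metaphase is either euploid or not, so a fraction p from n metaphases has variance of about p(1 − p)/n. Variances of independent samples add, giving the 95% interval

d ± 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new].

About 55 metaphases per culture give 80% power for a 25-point fall. The interval covers only counting error, so a second thaw is worthwhile.

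Expand in the new product only if p_new meets the bank's specification and the interval excludes an unacceptable fall. Then karyotype the finished bank and print that value, with the inhibitor's supplier and lot.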